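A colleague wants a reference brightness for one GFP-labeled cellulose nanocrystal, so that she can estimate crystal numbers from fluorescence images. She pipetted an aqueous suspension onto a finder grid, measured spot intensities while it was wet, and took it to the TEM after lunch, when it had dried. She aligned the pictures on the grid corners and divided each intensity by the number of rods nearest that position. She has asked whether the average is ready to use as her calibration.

Repeat the preparation with the crystals held in 1% gelatin before you take either picture. The calibration requires that the rods counted in TEM be the ones that produced the light. As a water film dries, crystals shift and gather, even if they are well charged and stable in suspension. A spot from one crystal can therefore be assigned to a later clump, making the brightness per crystal too low. Neither grid corners nor beads can undo independent movement, and drying first sacrifices much of the GFP signal. Gelatin preserves spacing and fluorescence without hiding the rods.

1. Dilute the crystals to 0.002 mg/mL. Label any untagged stock with 0.05 mg/mL GFP-fused carbohydrate-binding module for 30 minutes at room temperature.
2. Add an equal mass of 2% gelatin, roughly 50 µL to 50 µL. Food-grade gelatin is adequate.
3. Incubate for 15 minutes at 45 °C, then let it reach room temperature.
4. Leave 5 µL on a Formvar/carbon finder grid for 2 minutes and blot.
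5. Promptly take widefield images through a GFP or FITC filter, mapping at 10× and measuring with a 40×/0.95 air objective. Note landmarks and avoid the bars, which can add background.
6. Let the grid dry and relocate the spots in TEM. Do not wash or stain it.
7. Accept a pairing only when the surrounding pattern also agrees. Let TEM identify the singles, since light resolves about 200 nm at best. Dilute further if spots overlap, and blot more thoroughly if contrast is weak.
8. Image a gelatin-only blank and compare dimensions with a separate, negatively stained grid without gelatin. Take sizes from that grid, as lengths may read longer in gelatin.

Evidence for this preparation is limited, and fluorescence loss, alignment error and the fraction detected are unknown. Before trusting the calibration, compare replicate grids and look for rods lacking a spot. Use in tissue needs separate validation.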